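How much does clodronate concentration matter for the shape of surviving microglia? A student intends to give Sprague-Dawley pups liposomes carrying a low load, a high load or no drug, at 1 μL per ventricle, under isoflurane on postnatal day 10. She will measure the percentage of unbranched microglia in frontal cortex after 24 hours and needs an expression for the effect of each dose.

Let B be the percentage after a saline injection, L the change due to liposomes, and D the further change due to a given dose. Treated pups yield B + L + D, and empty liposome pups yield B + L. Subtraction gives D, measured against a background of B + L.

After day 2 injection under cold anesthesia, L is negative, so that background is already altered. With her day 10 injection under isoflurane, L is undetectable at 24 hours. She should therefore subtract the empty liposome mean from each dose mean, as usual.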